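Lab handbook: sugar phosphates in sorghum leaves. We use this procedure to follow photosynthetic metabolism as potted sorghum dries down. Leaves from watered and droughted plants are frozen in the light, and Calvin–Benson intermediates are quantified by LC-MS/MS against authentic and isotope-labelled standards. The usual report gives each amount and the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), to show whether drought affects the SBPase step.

Before reporting the ratio, find out how much of the SBP takes part in photosynthesis. About half the signal in cassava, and most of it in maize, can stay unlabelled in ¹³CO₂. It may be an inactive pool or another compound with the same retention, mass and fragments. Standards reveal neither. Sorghum may or may not share the problem, so test it.

1. Feed leaves of every genotype and watering treatment humidified air containing ¹³CO₂ at ambient concentration, at growth light and temperature. Variation among cultivars and conditions is untested, so you cannot borrow a factor or expect the bias to cancel.
2. Freeze-clamp at intervals from ten seconds to sixty minutes, and take unlabelled controls. Avoid shading, because these pools change within seconds.
3. Measure all isotopologues of SBP, S7P and the other intermediates, and correct for natural abundance. Calculate enrichment as E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number.
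4. Compare plateaus, which is the deciding step. If SBP matches its neighbours, use its total. If it stays partly unlabelled while its product S7P labels strongly, some signal lies outside the cycle. If everything labels poorly, check gas delivery and photosynthesis, especially where stomata have closed.
5. Estimate each active fraction as f ≈ 1 − m₀ at the plateau. As a check, E divided by the enrichment of well-labelled intermediates should give a similar value.
6. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. Both are needed because this reasoned correction assumes that the active pool turns over fully and the rest never labels.
7. Run profile analyses with and without SBP, and keep the conclusions that hold both ways. Normalising cannot fix the ratio.

Mark the ratio as unvalidated if labelling was skipped. Even when corrected, it only suggests a shift in enzyme balance. Showing flux control requires altering SBPase activity and measuring assimilation.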